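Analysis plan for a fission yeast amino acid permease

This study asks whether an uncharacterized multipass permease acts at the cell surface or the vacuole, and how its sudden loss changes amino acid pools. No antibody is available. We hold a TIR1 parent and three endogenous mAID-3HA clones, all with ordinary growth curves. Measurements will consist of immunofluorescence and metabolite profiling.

Location will be assigned from an additional, otherwise matched 3HA-only knock-in. Agreement among healthy degron clones is insufficient, because all could retain most permease upstream while delivering enough to grow. How common this is in yeast is unknown.

In both untreated strains, we will calculate each cell's fraction of background-subtracted signal within surface, vacuole, Golgi and endoplasmic reticulum masks. Differences exceeding clonal variation will be resolved provisionally in favor of 3HA. Depletion will follow this comparison, with degron-free rescue, independent knockdown, untreated degron cells and auxin-treated parents as controls.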